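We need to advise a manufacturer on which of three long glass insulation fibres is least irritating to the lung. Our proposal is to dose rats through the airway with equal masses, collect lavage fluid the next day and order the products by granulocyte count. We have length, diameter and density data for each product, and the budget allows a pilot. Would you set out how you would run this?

Use the pilot to compare lavage with sections of unwashed lung before you recommend any product. Lavage samples free airspace cells and does not register thickened tissue or infiltrates around bronchioles and vessels. In mice a day after equal masses, long amosite asbestos causes worse lesions than long silver nanowires, yet it can yield fewer granulocytes. Total cells, protein and lactate dehydrogenase can miss those lesions as well. Glass fibres in rats might be misordered in the same way.

1. Include vehicle and a long-fibre control, with good replication in every group.

2. Give doses as fibre number as well as mass. For uniform cylinders, number is dose mass divided by (density × π × diameter² × length / 4), in consistent units.

3. At your next-day endpoint, tie off one lung, lavage the other and record how much fluid returns.

4. Fix the unwashed lung and have its lesions scored blind. Then compare the order of the products by score with their order by count. This comparison matters most.

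5. Stain both lungs for neutrophils. A larger share left behind after washing with the low-count product points to undercounting. Few neutrophils even in its unwashed lung suggests that injury and granulocyte influx are diverging.

6. If the orders match, use lavage for the main screen and store some fixed, unwashed tissue as a cheap precaution.

7. If they differ, try ranking on both measures. One option is two identically dosed sets of rats. Lavage one set with ice-cold sterile saline at a volume suited to rats. Instil the unwashed lungs of the other with 10% formalin, fix them, embed them in paraffin and stain 4 μm sections of every lobe with haematoxylin and eosin.

Show the manufacturer each ranking separately, leave conflicting pairs unresolved, and call a product mild only after its tissue has been examined.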